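How much of something I find in one place depends on what leaves as well as what arrives. Today's reading concerned the search for metabolites that mimic a drug. The active one can fall inside treated cells, possibly because they export it, so a shortlist of the largest increases misses it. A level can move the unexpected way through a route that nobody is watching.

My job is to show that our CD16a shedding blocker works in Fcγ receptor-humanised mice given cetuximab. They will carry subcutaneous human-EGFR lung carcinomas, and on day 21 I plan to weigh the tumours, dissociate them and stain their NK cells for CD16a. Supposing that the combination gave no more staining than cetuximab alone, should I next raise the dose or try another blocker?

Either move would judge one process by a level that several control, and an unwatched route can outweigh the one of interest. Surface CD16a is my cellular metabolite, and internalisation could be my export. The blocker stops only cleavage. In this model, tumour NK cells and macrophages can show less CD16a under an effective combination, probably because uptake or synthesis changes too. I could discard a working antibody.

The metabolite hunter can search the medium, but internalised receptor won't be waiting outside. I need cells whose staining is known to follow shedding, and here those are blood NK cells. So I'll keep the blocker and dose, and bleed isotype, cetuximab and combination groups on day 21, with eight mice each. I'll stain promptly in the cold with a non-competing clone, confirm that cetuximab lowers the CD16a-positive percentage, and then test whether the blocker prevents that loss.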